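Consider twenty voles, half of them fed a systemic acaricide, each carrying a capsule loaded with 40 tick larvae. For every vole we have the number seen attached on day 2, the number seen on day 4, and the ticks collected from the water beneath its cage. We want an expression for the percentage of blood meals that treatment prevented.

Each attachment count includes only visible larvae, dead or alive. Between counts, D of these depart and N others appear, so day 2 minus day 4 equals D − N. Feeders never seen contribute nothing. The difference can thus be zero despite successful feeding, falsely implying complete protection.

Replete larvae in the water measure completed meals directly. If controls average C and treated voles average T, treatment prevents C − T meals per host, giving efficacy = 100 × (C − T) / C. Repeat with molted nymphs about eight weeks later. Show each vole's count, because one underdosed host can supply every survivor.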